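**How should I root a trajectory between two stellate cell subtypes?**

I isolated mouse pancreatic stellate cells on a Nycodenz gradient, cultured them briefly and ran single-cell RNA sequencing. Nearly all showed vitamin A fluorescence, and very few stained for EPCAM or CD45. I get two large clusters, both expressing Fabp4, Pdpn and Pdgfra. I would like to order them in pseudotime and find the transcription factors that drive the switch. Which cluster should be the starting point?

**Best answer**

Plot Msln, Upk1b, Dpt and Ly6a before fitting any trajectory. A cluster that expresses Msln and Upk1b but lacks Dpt is mesothelium, from the surface of the pancreas. Remove it, then select variable genes again and recluster the fibroblasts. Only look for a root if a plausible continuum remains.

Mesothelial cells can come through the gradient and make up around a third of a preparation. They express all three genes you list, appear to pass the vitamin A gate, and escape EPCAM and CD45 staining. Pseudotime software can connect two unrelated cell types, so your "drivers" could simply be the factors that distinguish mesothelium from fibroblasts. Evidence on how often the fraction gets that large is limited, so count it in your own data.

For follow-up experiments, co-stain an aliquot for GPM6A (mesothelium) and SCA1 (fibroblasts) on the day of use. If mesothelium is appreciable, sort retinoid-positive, SCA1-positive cells that lack F4/80, CD31 and CD45. Confirm by qPCR that Msln and Upk1b drop sharply while Dpt remains.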